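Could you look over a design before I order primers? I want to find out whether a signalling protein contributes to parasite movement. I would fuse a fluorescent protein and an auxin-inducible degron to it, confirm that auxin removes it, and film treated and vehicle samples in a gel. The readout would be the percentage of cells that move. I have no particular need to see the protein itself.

Your two percentages will both come from tagged cells, so any harm from tagging is in both. In one Toxoplasma line, a fluorescent degron on CDPK2A lowers baseline gliding and leaves no auxin response despite successful depletion. An HA degron preserves that response. Whether your protein behaves similarly needs testing, so film the untagged parent too, with both treatments, over at least three biological replicates. A line that starts impaired and responds no more than its parent cannot show dispensability. Since you don't need fluorescence, order primers for the degron with HA.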